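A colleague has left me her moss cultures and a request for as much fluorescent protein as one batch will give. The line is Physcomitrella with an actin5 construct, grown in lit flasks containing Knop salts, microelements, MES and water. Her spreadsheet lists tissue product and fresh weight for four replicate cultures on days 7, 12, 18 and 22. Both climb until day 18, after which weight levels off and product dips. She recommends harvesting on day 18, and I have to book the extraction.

Is there any reason to distrust such a late harvest? There would be if the flasks contained 1% glucose or sucrose. In illuminated actin5 moss, those supplements can wipe out most of the protein by the third week, even after a reassuring first assay. Her recipe is only minerals and buffer, however, so that loss does not apply. Continued accumulation is quite believable in such flasks, and I can read her curve at face value.

I will do the ordinary calculation, multiplying each culture's product per gram by its fresh weight and averaging the four totals for each date. Since both quantities rise up to day 18 and neither improves afterwards, that is the best of the days she sampled.

I will therefore use her medium, inoculum and lighting unchanged, and reserve the centrifuge for day 18. At harvest I will weigh the tissue and assay a portion as usual, so that I know how much protein is going into the purification.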